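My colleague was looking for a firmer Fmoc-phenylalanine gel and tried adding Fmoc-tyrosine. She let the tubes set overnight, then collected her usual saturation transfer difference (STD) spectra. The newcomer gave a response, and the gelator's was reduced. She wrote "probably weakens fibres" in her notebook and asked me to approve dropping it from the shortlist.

She may be discarding a stiffener. Fibres have no set site count, so even a larger, exchanging molecule can build into them. Reduced gelator STD accompanies firmer, unaltered and weaker gels. At matched gelator loading, she should obtain solid fractions (1 − dissolved/total) by quantitative proton NMR, then examine wet gels by carbon-13 cross-polarisation magic angle spinning. Broad additive peaks plus its STD would support incorporation. With more solid gelator too, stiffening becomes plausible, while more dissolved gelator suggests softening. Neither outcome is guaranteed, so rheology should decide the shortlist.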